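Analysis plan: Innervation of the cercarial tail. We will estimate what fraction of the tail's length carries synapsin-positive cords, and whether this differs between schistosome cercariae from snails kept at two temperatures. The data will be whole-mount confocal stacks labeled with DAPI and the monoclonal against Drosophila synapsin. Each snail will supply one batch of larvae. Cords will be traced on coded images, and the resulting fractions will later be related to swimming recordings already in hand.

Rationale. An unlabeled stretch of cord will be scored as absent, so the estimate depends chiefly on preserving the stain. Routine Proteinase K permeabilization impairs synapsin labeling, probably by digesting the epitope. Uneven digestion could then pass for a temperature effect. No specimen used for measurement will receive protease.

Preparation. Both groups will be processed together.

1. Each suspension will be mixed vigorously, one to one, with 8% formaldehyde in artificial pond water and fixed for 2 hours.
2. Larvae will be collected by settling and rinsed in PBSTx (0.3% Triton X-100 in PBS).
3. They will spend 20 minutes in 1% SDS in PBS at room temperature.
4. After a PBSTx rinse, they will be blocked for about 2 hours in 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20 in PBSTx.
5. Overnight primary incubation at 4 °C will be followed by over 2 hours of washing and overnight fluorescent secondary (1:500) at 4 °C. Larvae will then be washed, counterstained and mounted.

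Quality control. Batches will be accepted on their head staining, which must show the neuropil, longitudinal cords and commissures. Tubulin-positive flame cells will not serve as a control, because they survive digestion that often abolishes neural tubulin labeling. Weak signal will prompt fresh staining of both groups with peroxidase-conjugated secondary (1:100, 2 hours, room temperature), a 2-hour wash and fluorescein tyramide (1:50), still without enzyme.

Analysis. For each animal, we will divide the mean labeled length of the two cords by tail length. We will average these fractions within each snail and report the difference between temperatures with a 95% confidence interval, treating snails as replicates.

Limits. Protease damage is known only qualitatively, so digested specimens cannot be corrected numerically. We will examine its extent in one spare batch split into digested and undigested halves, excluded from the main comparison.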